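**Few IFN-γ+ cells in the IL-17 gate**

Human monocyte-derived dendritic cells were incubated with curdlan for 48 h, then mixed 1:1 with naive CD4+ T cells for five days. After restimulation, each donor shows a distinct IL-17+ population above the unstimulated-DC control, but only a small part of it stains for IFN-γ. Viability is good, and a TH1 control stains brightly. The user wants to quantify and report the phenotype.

Co-cultures can give a misleading phenotype when T cells are added within a few hours of dectin-1 stimulation. The dendritic cells have not yet activated TGF-β, so IFN-γ co-production is inflated. Here they had 48 h, well beyond that delay. A minority of co-producers is the expected outcome, and the bright TH1 control shows that the stain works. Analyze the data in the normal way.

1. Gate on live, single CD4+ T cells, using the same strategy for all samples.
2. Check compensation and set the IL-17 and IFN-γ boundaries from your staining controls. Make sure that the IL-17 gate holds enough events to support a percentage.
3. Calculate total IL-17+ frequency by adding IL-17-only and double-positive cells, then dividing by all gated CD4+ T cells. Show each donor's unstimulated-DC control beside it.
4. Calculate the co-producer fraction by dividing double-positive cells by all IL-17+ cells. Leave IFN-γ-only cells out of this calculation.
5. Plot both measures for every donor. The first describes how large the response is, and the second describes its composition. One can change without the other.
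6. If you also want to assign a transcriptional profile, sort the IL-17+ cells. IL10, MAF and PTGDS indicate the non-pathogenic signature, whereas IFNG, TBX21, IL1R1 and CXCL3 indicate the pathogenic one. GM-CSF separates them less clearly.
7. Write the conclusion with its conditions: "Monocyte-derived dendritic cells primed with curdlan for 48 h induced predominantly IFN-γ-negative TH17 cells from naive CD4+ T cells."

This statement needs no additional priming arm or TGF-β1 supplementation. Keep it to the cells and stimulus you used, because other dendritic cell types and live fungi may behave differently, and markers in culture do not establish how the T cells would act in vivo.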